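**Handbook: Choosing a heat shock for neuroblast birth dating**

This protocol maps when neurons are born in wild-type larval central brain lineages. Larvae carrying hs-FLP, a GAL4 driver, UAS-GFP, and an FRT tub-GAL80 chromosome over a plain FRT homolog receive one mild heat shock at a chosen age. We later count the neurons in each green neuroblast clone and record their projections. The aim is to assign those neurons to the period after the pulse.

Central brain lineages can turn green without recombination, because their neuroblasts sometimes heritably silence tub-GAL80. Such labeling need not begin at the pulse, so it cannot date neurons.

1. Add a GAL4-independent marker distal to the FRT on the GAL80 arm, because brightness and shape cannot identify recombinants.
2. Date only clones that lost the marker, and report the remainder, since silenced lineages retain it.
3. Count clones per lobe in matched, unheated siblings, including lobes without any. Dividing by the pulsed average estimates the fraction that your pulse did not cause.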